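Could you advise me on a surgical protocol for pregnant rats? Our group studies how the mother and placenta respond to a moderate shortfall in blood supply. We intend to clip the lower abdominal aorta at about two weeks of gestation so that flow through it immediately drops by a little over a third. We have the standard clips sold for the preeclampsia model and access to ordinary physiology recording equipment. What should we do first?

First write down the vessel, quantity and time that define your target: distal aorta, volume flow, minutes after placement. Borrow a clip size only if it was established for all three. Standard 0.20–0.23 mm clips fail that test. Although often credited with a 40% perfusion deficit, they initially leave only about a sixth of aortic flow, or less. Pressure is a separate quantity, and milder tissue deficits days later probably reflect compensation.

For a 35–40% drop, try 0.43 mm, keeping 0.38 and 0.48 mm spacers handy. Support for that size is thin, so verify it in a few dams. Seat a transit-time probe beyond the clip position, above the iliac bifurcation and below the renal arteries. Holding anesthetic depth constant, collect ten minutes of baseline and five minutes of clipped flow. The percentage lost equals 100 × (1 − clipped flow / baseline flow). Widen slightly for too much loss, or tighten slightly for too little.

Afterward, monitor hindlimbs, fetal survival and blood pressure, since hypertension is not assured with a gentler restriction.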